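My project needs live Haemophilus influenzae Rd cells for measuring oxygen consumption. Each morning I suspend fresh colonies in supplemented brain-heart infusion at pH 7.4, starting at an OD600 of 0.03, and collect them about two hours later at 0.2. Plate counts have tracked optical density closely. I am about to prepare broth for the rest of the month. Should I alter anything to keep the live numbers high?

Keep your broth at pH 7.4. Starting as high as pH 9.0 helps when cultures are harvested in stationary phase, at around 18 hours, after prolonged exposure to their own acidic waste. You collect after two hours, while the cells are dilute and growing, so little acid has accumulated and there is no stationary-phase loss to prevent.

Prepare the usual recipe, add fresh hemin and NAD on the day, and harvest at the same density each time. Plate dilutions occasionally to confirm that your conversion from optical density still holds.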